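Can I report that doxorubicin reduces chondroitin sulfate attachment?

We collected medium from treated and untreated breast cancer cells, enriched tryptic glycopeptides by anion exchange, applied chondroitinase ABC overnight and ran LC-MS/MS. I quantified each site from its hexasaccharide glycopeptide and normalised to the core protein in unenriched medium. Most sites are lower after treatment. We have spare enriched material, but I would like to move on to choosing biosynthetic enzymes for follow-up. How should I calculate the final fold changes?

Fold changes based on hexasaccharides alone could mistake poorer digestion for lost glycosylation. Nucleic acids in medium accompany glycosaminoglycans through anion exchange and inhibit chondroitinase ABC, sometimes leaving octasaccharides as the commonest remnant after a whole night. Dying cells release nucleic acids, so your treated samples may be affected more.

Reprocess both groups with serine modifications of 993.2809 + 379.1115n + 79.9568s Da, letting the extra disaccharide count n run from zero to four and varying the sulfate count s. At each site, total each remnant size across charge states, adducts and sulfate losses. A shift toward longer forms in the drug group points to inhibition.

Take your final numbers from the spare material. Give both groups benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, 2 mM MgCl2 and 1 mM CaCl2. Follow with heat inactivation, ultrafiltration and finally chondroitinase. Include aliquots without nuclease, as little is known about how the effect varies between cell lines. Pursue the biosynthetic enzymes if the decrease persists once hexasaccharides dominate in both groups.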